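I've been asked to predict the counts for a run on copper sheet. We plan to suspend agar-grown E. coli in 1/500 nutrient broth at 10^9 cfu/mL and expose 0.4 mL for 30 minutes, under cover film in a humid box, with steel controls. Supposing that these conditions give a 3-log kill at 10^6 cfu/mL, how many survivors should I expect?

Drying is the obvious worry, but a covered film in a humid box will stay wet for half an hour.

More interesting is that I'm multiplying the targets while the source of the agent stays underneath them. A single dose gets shared out, whereas a source that keeps delivering may replace whatever is taken up.

If I set the cells' binding capacity against an estimate of dissolved copper, I could predict less than one log of killing. I would then overestimate survivors a hundredfold or more, and plate dilutions that grow almost nothing.

On copper metal, the log reduction can stay about level from 10^5 to 10^9 cfu/mL, probably through renewed ions and contact killing. Exposure time and pre-culture count for more, with broth-grown cells being tougher, so I'll change neither. My forecast is 10^9 × 0.4 × 10^−3, or 400,000 survivors per coupon. Since other labs' findings are mixed, I'll plate a wide dilution range and run 10^5, 10^7 and 10^9 together, from three independent cultures, to see whether the reduction holds.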